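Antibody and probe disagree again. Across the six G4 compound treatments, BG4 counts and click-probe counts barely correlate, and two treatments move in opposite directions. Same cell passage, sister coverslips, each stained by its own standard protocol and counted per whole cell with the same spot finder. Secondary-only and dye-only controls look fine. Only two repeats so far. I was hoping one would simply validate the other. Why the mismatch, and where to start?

Most likely they're counting different populations. Standard BG4 protocols tend to emphasise nuclear DNA G4s, while click probes, especially TASQs, often report largely on RNA. Different fixation and extraction steps widen that gap, and whole-cell totals hide it.

Start with the images you have. Split nucleus from cytoplasm, and plot repeat one against repeat two for each stain. If a stain doesn't agree with itself, noise is your first problem, and six treatments give a shaky correlation anyway. Tune the spot finder separately for each stain and check integrated intensity, since merging foci can lower counts while signal rises.

If the mismatch survives, I'd suspect competition. A compound can stabilise G4s while occupying the quartet the probe needs, so BG4 rises as the probe falls. Compounds can also displace proteins and expose sites to one reagent more than the other. And if your probe goes into live cells, it can shift folding itself. If either discordant treatment includes the destabiliser PhpC, check it alone and judge combinations against that baseline, since it can lower BG4 counts yet may raise azMultiTASQ counts in pre-extracted cells, mainly in the cytoplasm.

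Next, take vehicle and the two discordant treatments through three independent repeats with identical fixation and permeabilisation, adding both reagents after fixation. Keep them on separate coverslips so they don't compete, and include RNase and DNase digests to identify what each sees. Also add each compound to fixed, untreated cells during staining. A drop there points to competition, which longer washes may reduce.

If they still disagree, report them as separate measurements and test your key claim independently, using a G4 reporter with its mutant for RNA, or BG4 ChIP-qPCR at known sites for DNA.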